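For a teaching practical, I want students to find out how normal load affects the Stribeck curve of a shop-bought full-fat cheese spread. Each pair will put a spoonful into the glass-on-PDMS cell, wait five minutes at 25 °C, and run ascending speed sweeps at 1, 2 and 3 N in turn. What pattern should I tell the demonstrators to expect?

In this design, the variable of interest rises together with the amount of testing the specimen has endured. Whenever earlier measurements leave a mark, that mark gets credited to whichever setting comes later.

Even at constant load, successive sweeps on full-fat spread tend to lower and narrow the boundary peak. The likely explanation is that droplets merge under sliding and leave fat on the surfaces. I would therefore expect your students to see the friction coefficient fall from 1 to 3 N and attribute it all to load. Load can affect the coefficient in a soft contact, but this sequence cannot reveal how much of the fall it causes.

Give each load its own fresh aliquot in a cleaned cell, with the same five-minute wait and no practice sweep after loading. Have students record three sweeps without changing the load. They should average first sweeps across the class to obtain the representative curve at each load, and compare those curves to answer your question. They can then average the second and third sweeps separately and calculate each aliquot's fractional fall in peak friction, (μ₁ − μ₃)/μ₁, to assess how well the emulsion tolerates shear at each load.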